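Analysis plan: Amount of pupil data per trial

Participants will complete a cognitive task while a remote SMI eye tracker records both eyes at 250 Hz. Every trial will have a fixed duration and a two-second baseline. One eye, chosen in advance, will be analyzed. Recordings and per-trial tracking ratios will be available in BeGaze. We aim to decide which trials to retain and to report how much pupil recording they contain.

Multiplying trial length by the tracking ratio would overstate recording time, sometimes severely. SMI leaves blink-labeled samples out of its tally of loss, and its detector appears to accept blinks of unlimited duration. Extended signal failures can therefore go unpenalized, to the point that a trial marked 98% may hold under two-thirds of one eye's data. The ratio will serve only as a preliminary filter at 80%, followed by these steps.

1. We will export unprocessed timestamps, pupil diameters and event labels for both eyes. All criteria will apply to the analyzed eye, because good signal in one does not vouch for the other.

2. Ahead of any interpolation or smoothing, we will count valid samples, defined as having a positive diameter and no blink label. Measured seconds will equal that count divided by 250. Coverage will equal measured seconds divided by full trial length.

3. We will exclude trials whose longest blink exceeds 5,000 ms. Genuine blinks take a few hundred milliseconds, so this leaves room for brief eye rubbing. We will also examine coverage for accumulated shorter gaps.

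4. Baselines must contain at least 200 valid samples and no blink longer than 500 ms, since a faulty baseline distorts the entire corrected trial.

5. We will discard 100 ms before and after each blink, perform the remaining cleaning, and count again to obtain usable seconds.

6. We will report the median and minimum of both measured and usable seconds among retained trials, and the number removed by each criterion.

Recruitment will allow for losing a substantial share of the trials that pass the preliminary filter, possibly a third or more.

The thresholds are pragmatic, and the usual size of the overstatement is not established. Before comparing conditions, we will review the thresholds against our blink duration and coverage distributions and plot coverage against the ratio. For discrepant trials, we will overlay blink labels on both pupil traces, reading short gaps in both eyes as blinks and long or one-sided gaps as probable tracking loss.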